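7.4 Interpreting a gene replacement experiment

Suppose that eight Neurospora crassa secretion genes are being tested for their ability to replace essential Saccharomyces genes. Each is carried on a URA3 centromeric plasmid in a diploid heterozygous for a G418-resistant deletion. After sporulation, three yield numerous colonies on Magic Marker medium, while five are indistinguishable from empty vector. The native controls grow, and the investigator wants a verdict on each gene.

Dissect tetrads for all five before judging them. Plating may miss about a third of genuine rescue, and native controls vouch only for strong rescue. Grow spores nonselectively for a week beside both controls, starting with twenty tetrads and continuing until about fifteen wild-type spores carry plasmid. Recurring survivors, even small or third ones, show complementation if they resist G418, grow without uracil, and fail on 5-FOA. Their absence counts only if the native gene rescues and vector does not. The miss rate is tentative and laboratories differ, so compare both assays yourself.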